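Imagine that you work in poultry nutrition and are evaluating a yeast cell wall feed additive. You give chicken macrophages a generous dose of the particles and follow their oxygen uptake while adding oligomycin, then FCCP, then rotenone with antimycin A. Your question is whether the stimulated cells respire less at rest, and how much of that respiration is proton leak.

You would normally subtract the last reading as background. But in macrophages laden with mycobacteria, this drug sequence can leave that reading above baseline, turning both answers negative. We cannot assume chicken cells given yeast behave similarly, so try it. In every treatment group, swap FCCP for solvent in six matched wells. If those finish lower, use their average minimum after rotenone and antimycin as that group's background. Baseline minus background gives resting respiration, and the oligomycin minimum minus background gives leak. Both were measured before FCCP, so their background should be free of its effects.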